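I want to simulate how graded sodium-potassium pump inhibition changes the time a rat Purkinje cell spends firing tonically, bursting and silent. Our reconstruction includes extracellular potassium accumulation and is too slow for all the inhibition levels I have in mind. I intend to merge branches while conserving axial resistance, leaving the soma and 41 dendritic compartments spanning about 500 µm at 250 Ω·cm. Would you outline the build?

Your planned merge suits this job. Trouble arises when a Purkinje tree is collapsed to very few compartments. At three, the dendrites are much shorter and the tonic phase disappears, which calls for a long, thin, active coupling compartment and refitted potassium accumulation. You are keeping 41 compartments over about 500 µm, a size at which ordinary collapse preserves the whole cycle.

1. Leave the soma as it is and keep the axial resistivity at 250 Ω·cm. Assign the branches to 41 successive groups, working outward and recording which represent smooth or spiny dendrite.

2. Replace each group with a cylinder of radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ, where rᵢ and lᵢ are the radii and lengths of the branches being merged. Connect the cylinders in order.

3. Calculate C, the original dendritic membrane area divided by the reduced dendritic area. Recalculate it if you change any dimension.

4. Multiply dendritic capacitance, calcium shell depth, and all dendritic channel, pump and exchanger densities by C. This compensates for the membrane removed by merging. Express your inhibition levels as fractions of the resulting baseline pump densities.

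5. Fit extracellular potassium accumulation separately. Try its original rate coefficient divided by C first, and adjust from there until the tonic phase lasts about as long as in the reconstruction.

6. Run both versions without inhibition for several cycles, comparing tonic firing, bursting and silence.

7. Apply an identical pump block to each and confirm that they respond alike, since this is the response your project depends on.

An extra coupling compartment would give you nonanatomical geometry and another length to tune, with no missing phase to recover. Build the 41-compartment chain as you proposed and use it for the inhibition series.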